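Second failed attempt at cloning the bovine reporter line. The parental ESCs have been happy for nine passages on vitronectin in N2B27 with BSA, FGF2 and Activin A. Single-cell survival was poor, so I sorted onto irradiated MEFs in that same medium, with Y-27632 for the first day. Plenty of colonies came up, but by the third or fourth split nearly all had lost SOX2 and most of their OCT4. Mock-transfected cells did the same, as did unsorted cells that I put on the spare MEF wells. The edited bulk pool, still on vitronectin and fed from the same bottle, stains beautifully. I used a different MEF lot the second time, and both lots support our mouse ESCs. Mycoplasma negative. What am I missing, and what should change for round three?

My best bet is that you're missing the Wnt inhibitor IWR-1. Bovine ESCs can manage without it on vitronectin with FGF2 and Activin A, but on MEFs they lose SOX2 and OCT4 within a few passages, probably because the feeders supply Wnt. Your controls point to the feeders rather than editing, sorting or the bottle, and mouse ESCs wouldn't reveal the problem because Wnt supports their self-renewal.

For round three, add 2.5 µM IWR-1 a day or two before sorting and keep it in throughout expansion, with FGF2 and Activin A at your usual levels, typically 20 ng/mL each. XAV939 at about 2 µM is a reasonable substitute. Use 10 µM Y-27632 for the first 48 hours, and feed daily once colonies appear. Start again from the healthy bulk pool and freeze some first, since the SOX2-negative clones are unlikely to recover.

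How much the need for IWR-1 depends on feeders varies between labs, so check it in your line, which you can do without sorting. Put pool cells on MEFs with and without IWR-1, keep a vitronectin control, and stain for SOX2 and OCT4 through four splits, since that is how long the failure takes. Alongside, activate Wnt on vitronectin with 3 µM CHIR99021, which should cause the same loss unless IWR-1 is also present. TBXT staining or bovine-specific AXIN2 qPCR may give an earlier answer. If rescue on MEFs is only partial, feeder-derived Activin or BMP is the next suspect, so try fewer MEFs and less added Activin A.

I'd also run a feeder-free arm, since you know vitronectin works. Sort with a 100 µm nozzle at low pressure into medium with CEPT or CloneR, which often outperform Y-27632 in human cells and are worth trying here. Alternatively, seed 500 to 2,000 cells per 10 cm dish and pick well-separated colonies, then genotype carefully and subclone any that look mixed.

Move any clones made on MEFs back to vitronectin at the first pick, when they can travel as clumps. Freeze them early and stain a sister well for SOX2 before investing in genotyping. Keep IWR-1 in while feeders carry over. Long-term stability without it is uncertain, so check markers, karyotype and differentiation after a trial withdrawal before dropping it for good.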